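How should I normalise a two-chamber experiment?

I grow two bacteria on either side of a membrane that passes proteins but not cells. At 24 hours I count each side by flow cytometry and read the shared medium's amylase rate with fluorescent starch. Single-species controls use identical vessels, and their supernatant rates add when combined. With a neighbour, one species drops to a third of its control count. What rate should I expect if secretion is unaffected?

A third as many cells may leave nearly as much enzyme, because accumulated activity can saturate with density. Normalising per cell would then create a false stimulation.

Run each species alone in those vessels, varying final density across its control and paired counts while fixing substrate and duration. Fit rate = un/(K + n), where n is density, u the ceiling and K the density giving half of it, and check whether simple proportionality fits equally well. Your expectation is the sum of both curves at the paired counts. Show the unscaled sum of the controls beside it as a benchmark.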